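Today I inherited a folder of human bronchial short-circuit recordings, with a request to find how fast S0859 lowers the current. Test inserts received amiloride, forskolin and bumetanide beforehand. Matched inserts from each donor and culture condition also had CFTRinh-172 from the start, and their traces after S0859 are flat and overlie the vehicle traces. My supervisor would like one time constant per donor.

Is there any reason to distrust the first part of the decline? There would be if S0859 were setting off the brief upward current it can produce in bronchial cultures, tentatively attributed to calcium-activated chloride channels. That current opposes the fall and distorts a fit. It also survives CFTR block, so it would show in the inserts pretreated with CFTRinh-172. Mine look just like vehicle, and they cover every donor and condition. I have nothing to correct.

I will therefore begin each fit as soon as mixing is complete, using I(t) = I∞ + A·exp(−t/τ) and leaving the final level I∞, the amplitude A and the time constant τ free. Dropping more early points would waste information, subtracting the flat controls would add noise, and repeating the work with CaCCinh-A01 would needlessly risk inhibiting CFTR.

My remaining checks are routine: a steady current before addition, patternless residuals, and little change in τ when I shift the window. I will average within donors and call the values apparent, since drug access contributes to them.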